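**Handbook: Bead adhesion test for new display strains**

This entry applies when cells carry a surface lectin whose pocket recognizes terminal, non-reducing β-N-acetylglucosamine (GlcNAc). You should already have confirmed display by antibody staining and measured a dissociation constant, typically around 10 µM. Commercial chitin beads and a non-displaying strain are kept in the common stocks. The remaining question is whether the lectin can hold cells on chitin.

Partially digest the beads with chitinase before adding cells, and run untreated beads alongside them. Each long chitin chain has just one non-reducing end, which may be buried. A cell needs several weak contacts at once to stay attached, so beads that have only been washed can make a working strain look inactive.

1. Rinse away the storage solution and set some beads aside. These will show what difference digestion makes.
2. Treat the remainder with mixed endo- and exochitinases, for example from *Trichoderma viride*. This is the decisive step, because internal cuts create new ends.
3. Try 0.1–1 mg/mL enzyme at pH 6 and 25 °C, sampling at 15, 60 and 240 minutes. These conditions are unvalidated, so keep the mildest that distinguishes the strains and leaves beads intact.
4. Wash thoroughly, since released GlcNAc and diacetylchitobiose compete at micromolar concentrations.
5. Suspend fluorescently stained cells in binding medium, with 10 mM CaCl₂ if the lectin needs calcium. Mix cells and beads 3:1. Pair each strain with each bead preparation to reveal nonspecific sticking.
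6. Add 1 mL medium to 200 µL of mixture, invert, and wait two minutes. Invert again, allow ten seconds for settling, and remove the supernatant. Repeat once to clear loose cells.
7. Count about ten comparable fields per condition and calculate attached/(attached + free). This fraction excludes cells already washed away.
8. Do not score cell clumps as adhesion. In a separate aliquot, 25 mM EDTA should disperse calcium-dependent clumps. In another, check specificity by competition with free GlcNAc.

Expect heavy coverage only with displaying cells on digested beads. The evidence is limited to brief incubations with one lectin and one bead source, and end exposure is inferred, so let the untreated comparison confirm the effect for your materials.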